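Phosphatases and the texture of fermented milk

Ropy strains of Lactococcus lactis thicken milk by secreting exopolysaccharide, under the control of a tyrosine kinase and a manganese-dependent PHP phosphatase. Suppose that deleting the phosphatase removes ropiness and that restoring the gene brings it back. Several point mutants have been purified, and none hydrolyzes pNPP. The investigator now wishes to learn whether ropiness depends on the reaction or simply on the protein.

Choose the mutant for complementation by its behavior toward the kinase. Artificial substrates, including phosphopeptides, can exaggerate a defect. A protein missing a metal-binding histidine may appear dead on them and still dephosphorylate its partner, so its ability to rescue would not demonstrate scaffolding.

Include an alanine substitution of the catalytic arginine in motif III. This preference rests on limited evidence, and every candidate needs the following check.

Combine 5 µg each of phosphatase and autophosphorylated kinase domain in 50 µl containing 1 mM manganese chloride at pH 8. Incubate for two hours at 37°C, with wild-type, enzyme-free, and EDTA controls. Optimize with wild type first, since it may barely work at pH 7. Blot for phosphotyrosine and total kinase, and express their ratio relative to the enzyme-free control. An inactive mutant remains near one. A low value reveals activity, although comparing rates requires shorter times and less enzyme.

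Introduce a validated mutant into the deletion strain and verify its folding and abundance. If ropiness stays absent, catalysis is probably required. If it returns while the kinase remains hyperphosphorylated, a noncatalytic role is supported.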